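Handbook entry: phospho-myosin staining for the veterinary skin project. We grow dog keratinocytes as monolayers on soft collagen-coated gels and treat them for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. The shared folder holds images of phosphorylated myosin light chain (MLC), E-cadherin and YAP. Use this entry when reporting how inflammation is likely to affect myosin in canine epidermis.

Copying the monolayer result could give the wrong direction. These cytokines can raise phospho-MLC in monolayers, even on soft gels, yet lower it in stratified epidermis.

1. Treat reconstructed canine epidermis alongside monolayers for 24 hours, because evidence for the reversal is thin and dogs need their own test.
2. Stain phospho-Ser19 and phospho-Thr18/Ser19 MLC, because they predominate in different layers.
3. Divide treated by control background-subtracted intensity within each model, so opposite responses stay visible.
4. Report junction disruption and nuclear YAP separately, because both can accompany rising or falling phospho-MLC.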